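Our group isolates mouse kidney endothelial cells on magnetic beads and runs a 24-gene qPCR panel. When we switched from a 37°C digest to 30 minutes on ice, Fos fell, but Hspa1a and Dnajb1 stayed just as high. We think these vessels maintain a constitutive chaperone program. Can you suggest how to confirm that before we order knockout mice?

Hold the order until you know when those RNAs were made. qPCR measures abundance, and two digests can give matching values because both provoke a response. Ice slows transcription without preventing heat shock gene induction. The evidence for that is limited, so check it in kidney with a sequencing experiment.

Prepare replicate warm and cold digests containing 10 mM 4-thiouridine, keeping exposure to 30 minutes in the dark. Include label-free digests for background, and use your panel to verify that labeling leaves expression unchanged. Where practical, label living mice for 30 minutes and homogenize their kidneys at once.

Incubate purified RNA for 15 minutes at 50°C in 10 mM iodoacetamide, 50% DMSO, and 50 mM sodium phosphate, then add DTT and sequence. After masking variants and poor base calls, calculate each gene's T-to-C conversions per reference T sequenced.

If the chaperones label heavily in digests alone, isolation is inducing them. If intact kidneys also label heavily, fast turnover is plausible, although injection stress and the different cell mixture complicate that reading.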